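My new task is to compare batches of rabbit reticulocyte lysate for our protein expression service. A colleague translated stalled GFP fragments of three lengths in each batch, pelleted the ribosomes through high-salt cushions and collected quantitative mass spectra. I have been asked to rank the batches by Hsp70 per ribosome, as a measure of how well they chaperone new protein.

I could end up ranking salt damage. Stripping off 40S subunits may expose ribosomal sites for Hsp70, so the signal need not reflect GFP binding. That idea rests on slim human evidence, and I must test it in rabbit.

I will calculate each 40S-to-60S abundance ratio, see whether Hsp70 changes with fragment length, and find its partners by crosslinking, checking that GFP gives links at all. Missing 40S, steady Hsp70 and purely ribosomal contacts would send me back for low-salt preparations. Length dependence with GFP contacts would support the ranking.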